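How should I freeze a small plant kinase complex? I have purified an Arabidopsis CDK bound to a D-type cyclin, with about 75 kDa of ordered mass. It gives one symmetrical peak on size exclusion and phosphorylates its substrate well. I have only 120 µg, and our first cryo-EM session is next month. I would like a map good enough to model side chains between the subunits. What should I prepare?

Most people would freeze in plain buffer and optimise the ice thickness. However, small CDK–cyclin complexes can lie almost all the same way, probably because one face sticks to the air–water interface. The map then smears along that viewing direction, and a clean size exclusion peak gives no warning. Detergent often takes several times more protein, while tilting thickens the effective ice and only partly fills in the missing views.

Since relatives of your complex have this problem, try a peptide additive in your first session.

1. Order a cryo-EM additive peptide now. Look for the 21-residue one resembling the cyclin B1 amino terminus, with five lysines, interspersed aliphatic residues, no aromatics and a charge near +4. Treat lookalikes as untested.
2. Dilute your complex to about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. On ice, add any ligand, reserve a control aliquot, and add 200 µM peptide to the rest.
4. Put 4 µL on plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity. Blot for 1–2 seconds and plunge.
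5. Screen at least 500 movies per condition with live 2D classification and 3D refinement. Compare angular distributions and directional resolution. Only grids with broad coverage and unstreaked density deserve a full collection.
6. Collect at 300 kV with about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies.
7. Check whether unexplained density, especially in substrate grooves, could be the peptide.

If the bias remains, consider trimming flexible domains, then try detergent or tilt. If the control already has adequate views, leave the peptide out. Evidence for the additive is thin and may not carry over to plant proteins, so let your control decide.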